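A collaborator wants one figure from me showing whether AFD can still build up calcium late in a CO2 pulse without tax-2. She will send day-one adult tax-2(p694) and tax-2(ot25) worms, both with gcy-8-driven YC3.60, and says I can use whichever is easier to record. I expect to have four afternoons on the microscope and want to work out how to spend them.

Ease would favor p694, which should be normally bright. But that promoter allele probably leaves AFD some function: its late rise is exaggerated, while traces from the ot25 null show none. Her question needs the null, so I will record both.

I will score the last 30 seconds of the pulse against the 30 before onset, keeping dip and spike separate. Because the null's faintness could mask a rise, every afternoon will include wild type dimmed to match at identical exposure. My figure will say "absent" only if that group's rise is visible.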